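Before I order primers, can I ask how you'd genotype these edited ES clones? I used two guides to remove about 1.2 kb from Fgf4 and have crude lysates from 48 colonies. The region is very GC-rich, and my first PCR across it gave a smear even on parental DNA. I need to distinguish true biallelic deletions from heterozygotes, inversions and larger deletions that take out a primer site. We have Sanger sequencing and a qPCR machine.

I'd use three short PCRs plus a copy number qPCR, since failure to amplify a long, GC-rich wild-type allele can make a heterozygote look null.

1. Order flanking primers about 200 to 300 bp outside each cut, plus an outward-facing internal primer near each cut.
2. Run the flanking pair for the deletion band, and each flanking primer with its internal partner for the intact junctions. Swap the internal partners to detect inversions.
3. On clones with a deletion band and no intact junctions, run an 80 to 120 bp qPCR within the deleted segment. Use purified DNA, normalising to an autosomal locus and parental cells. Nulls give essentially zero copies and heterozygotes one. Any retained inverted or reinserted fragment also counts.
4. Sanger sequence the deletion bands. Two overlapping traces support two deletion alleles. A clean trace could mean identical alleles or a larger deletion on one, so check copy number at both flanking primer sites, stepping outwards if either is halved.

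Optimise on parental DNA first, using Q5 with GC enhancer or KAPA HiFi with GC buffer, 98 °C denaturation, a 60 to 72 °C annealing gradient and 30 to 35 cycles. Dilute lysates 1:10. If smearing persists, try 1 M betaine or move the primers.

Passage off any feeders first, as their DNA mimics a retained allele, and subclone anything with intermediate copy numbers.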